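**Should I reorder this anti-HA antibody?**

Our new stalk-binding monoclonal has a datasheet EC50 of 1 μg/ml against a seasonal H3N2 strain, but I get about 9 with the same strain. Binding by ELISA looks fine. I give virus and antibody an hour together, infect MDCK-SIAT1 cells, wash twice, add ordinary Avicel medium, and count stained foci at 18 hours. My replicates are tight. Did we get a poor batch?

Before reordering, try adding the antibody to your Avicel. Foci grow by spread to neighboring cells, which stalk antibodies can restrict only while they remain in the well. Washing them off can weaken apparent potency by about an order of magnitude, enough to explain your gap.

Infect for an hour at 37°C, targeting 30 to 60 foci per well in a 24-well plate. Swap the inoculum for 0.5% Avicel carrying eight threefold antibody dilutions, starting at a final 50 μg/ml. Stain for nucleoprotein at 18 hours and score clusters using a preset minimum of five cells. Fit 100 × (1 − treated foci / untreated foci) against log concentration.

Alongside that, run your current protocol up to 100 μg/ml, plus a series with antibody at every stage, all in triplicate. This behavior isn't established for stalk antibodies generally, so those controls matter. If only your current protocol looks weak, timing is responsible. If overlay-only matches continuous exposure, you can also stop preincubating. Ask the vendor about their timing and focus definition before comparing numbers.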